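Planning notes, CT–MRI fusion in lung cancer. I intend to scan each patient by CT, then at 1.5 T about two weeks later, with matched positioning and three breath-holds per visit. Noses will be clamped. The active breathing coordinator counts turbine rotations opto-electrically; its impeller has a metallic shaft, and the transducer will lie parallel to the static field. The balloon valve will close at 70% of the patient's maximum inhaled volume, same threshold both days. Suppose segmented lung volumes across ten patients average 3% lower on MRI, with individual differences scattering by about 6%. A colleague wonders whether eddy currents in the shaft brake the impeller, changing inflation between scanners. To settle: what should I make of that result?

I'll check the direction first. A braked impeller would under-count, so patients would inhale more before the valve closed. That predicts larger lungs on MRI, the opposite of this result.

Then there is size. With roughly 5 litres in the lungs, 3% is 150 mL, requiring about a 7% error on a 2-litre breath. A shaft spinning about an axis parallel to the field sees essentially constant flux, so almost no eddy current flows. Misalignment by 10 degrees gives only about 3% of the perpendicular braking torque, which is already small for a thin shaft because it scales with radius to the fourth power.

Could baseline drift or segmentation matter? The threshold is added to the end-expiratory volume, which can vary by roughly 100–300 mL between visits, and CT and MRI boundaries can differ by a few percent in volume. These comfortably cover the observed differences.

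The standard error is 6% divided by √10, or 1.9%, giving a 95% interval from about 7% lower to 1% higher. I would read this as comparable inflation, with no demonstrated systematic difference and no sign of braking, although a small offset remains possible. I'd proceed with fusion, checking each patient's registration near the tumour.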